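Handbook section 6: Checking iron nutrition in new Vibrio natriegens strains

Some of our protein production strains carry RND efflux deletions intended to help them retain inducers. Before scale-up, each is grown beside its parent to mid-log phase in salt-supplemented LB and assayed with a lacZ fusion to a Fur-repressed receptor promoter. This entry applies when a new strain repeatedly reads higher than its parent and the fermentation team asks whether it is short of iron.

Most people first add iron and watch the signal fall, but that cannot settle the question. In efflux-deficient *Vibrio cholerae* in LB, the Fur target *hutA* rises through the envelope stress regulator CpxR while other Fur targets stay flat. Retained siderophore appears to be the trigger. Iron turns Cpx off too, presumably by repressing siderophore synthesis, so both explanations predict rescue.

1. Check which other regulators control your promoter. The *V. cholerae* evidence covers one background and may not transfer to our strains.
2. Measure at least three more Fur targets from different operons under identical conditions, and divide each mutant value by the parent value. Give this priority, because shortage should raise them together, whereas a lone increase points to another regulator.
3. Measure a *cpxP* fusion to learn whether Cpx is active.
4. Assay every elevated reporter in the parent, the mutant and a *cpxR* deletion of each. This is the other essential step, because it tests the cause. Deleting *cpxR* in the parent reveals any effect on basal expression.
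5. Treat cultures with dipyridyl, starting near 130 µM for an hour, with and without equimolar iron. A flat panel is informative only if it can respond. Include the *cpxR* deletions, since chelation can itself activate Cpx.
6. Compare growth in low-iron and iron-supplemented medium, with and without siderophore synthesis. If removing synthesis cures a defect, suspect toxicity from retained siderophore. Expect that removal may also silence Cpx.

If the other targets are flat and the difference disappears without CpxR, record Cpx-dependent induction with no evidence of iron limitation in this medium. If several targets stay high without CpxR, record support for Fur derepression. With only the original fusion, record iron status as undetermined. Repeat the work in production medium before advising on the feed.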